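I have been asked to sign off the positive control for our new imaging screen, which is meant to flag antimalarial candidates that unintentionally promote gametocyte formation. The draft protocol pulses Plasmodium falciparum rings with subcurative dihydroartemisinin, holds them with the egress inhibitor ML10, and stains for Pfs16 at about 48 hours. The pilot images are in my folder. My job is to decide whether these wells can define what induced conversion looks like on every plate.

What catches my eye is that the parasites being stained are the very ones that met the drug as rings. Within that cycle, dihydroartemisinin can push up the Pfs16-positive share with no detectable increase in developing gametocytes. My control could look excellent without inducing conversion at all. The evidence is slim, so I need to test our own line.

I will split treated and vehicle cultures, keeping ML10 in the staining aliquots only. The rest gets N-acetylglucosamine after washout on day 0. I need each arm's parasitaemia on day 1, before rupture, and its Giemsa gametocytaemia on day 4. Only obvious D shapes and elongated cells will count. Dividing the second figure by the first and multiplying by 100 gives me percentage conversion.

Killing or delay could hide a real response, so I will also confirm that most parasites survive in an unblocked culture and take a later smear from both arms.

I will approve the control only if morphology or an independent reporter shows an increase over vehicle. Otherwise, all I can call it is a control for Pfs16 positivity.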